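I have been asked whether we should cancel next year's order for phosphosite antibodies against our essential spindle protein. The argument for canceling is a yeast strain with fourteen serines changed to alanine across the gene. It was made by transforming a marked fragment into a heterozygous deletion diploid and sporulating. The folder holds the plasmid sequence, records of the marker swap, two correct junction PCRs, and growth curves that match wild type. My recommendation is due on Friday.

The usual approach accepts the marker swap and PCR as proof of the mutant, but they only locate the marker. The diploid's other chromosome carried wild-type sequence, which could have erased substitutions during integration and left a healthy partial mutant. Before advising anyone, I will sequence the whole gene from the haploids we measured and check all fourteen sites. Any reverted site remains untested. If fresh transformants keep losing sites, I will put the complete allele on a centromeric plasmid in the deletion background, verify it, and compare it with wild type on that vector.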